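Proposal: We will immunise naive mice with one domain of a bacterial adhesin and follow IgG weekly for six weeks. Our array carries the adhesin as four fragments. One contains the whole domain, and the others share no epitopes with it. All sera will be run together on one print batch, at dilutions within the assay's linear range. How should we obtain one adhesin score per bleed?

Review: Batch drift is the obvious concern, but running everything together on one printing deals with it.

Reducing several readings to one needs more thought. The largest can conceal a trend if it stays level while smaller ones climb. On arrays, that happens when a dominant fragment plateaus or saturates early and responses to its neighbours are still developing.

Here, though, the mice never meet the epitopes on the other three fragments, so there are no developing responses there to conceal. The sole responder is read within range, and any plateau will be the real course of the response. Averaging would merely shrink its change to a quarter. Score each bleed by the normalised log signal of its brightest fragment, and plot that against week.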